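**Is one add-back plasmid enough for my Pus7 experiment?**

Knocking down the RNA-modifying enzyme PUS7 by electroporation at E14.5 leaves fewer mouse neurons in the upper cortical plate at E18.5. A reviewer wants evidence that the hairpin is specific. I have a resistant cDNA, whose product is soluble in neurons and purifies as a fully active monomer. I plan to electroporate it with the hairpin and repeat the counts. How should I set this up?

**Best answer:** The standard approach is to add back the resistant target alone, and its weakness appears when that target needs a partner to stay soluble or function. The cell may have too little spare partner, so rescue fails and a specific phenotype looks off-target. Such proteins call for a group that co-expresses the partner. Yours is soluble in neurons and fully active as a monomer, so that concern doesn't apply. Go ahead with the single cDNA.

1. Confirm by blot that the hairpin lowers endogenous PUS7 and spares the resistant version.
2. Put the cDNA under a promoter active in the same cells, at the same stage, as the hairpin.
3. Prepare four groups: non-targeting hairpin with empty vector, Pus7 hairpin with empty vector, Pus7 hairpin with resistant cDNA, and non-targeting hairpin with resistant cDNA. The last detects overexpression effects. Keep total DNA and fluorescent marker constant.
4. Pilot a few cDNA concentrations and choose the lowest that gives full rescue. Modest dose differences can matter.
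5. Electroporate at E14.5 and collect at E18.5, spreading each group across several litters. Waiting until after birth could let delayed neurons catch up.
6. Count matched cortical regions blind to group. Divide labeled cells in the upper cortical plate by all labeled cells, and treat each embryo as one replicate.
7. Compare the rescue with both knockdown and control, reporting the differences with confidence intervals.

If the add-back clearly improves on knockdown and approaches control, you have the evidence your reviewer wants. If it fails across doses despite confirmed expression in the right cells, and does no harm by itself, take an off-target effect seriously and test an independent hairpin.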